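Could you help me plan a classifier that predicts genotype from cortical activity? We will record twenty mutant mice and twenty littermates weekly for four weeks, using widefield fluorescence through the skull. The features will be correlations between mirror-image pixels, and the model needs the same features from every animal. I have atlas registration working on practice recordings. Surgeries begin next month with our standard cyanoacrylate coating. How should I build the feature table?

Start with the surgery, because it decides which features exist. Cyanoacrylate, like methacrylate cement, sets by itself and tends to preserve bubbles and drying defects. These fall in different places in each mouse, so the area usable across forty animals can shrink badly.

Switch to NOA61 optical adhesive beneath a coverslip. Apply a central drop, seat the glass, and fill inward from its border. It stays fluid while you remove every bubble under magnification. Then cover the eyes and UV-cure it. Don't add a clearing treatment: EDTA has no clear payoff, and urea/detergent windows generally degrade within weeks, making your features drift.

Reports from different groups are mixed, so follow a few pilot windows for the full month before committing.

For the table, mask obscured pixels in each registered session, reflect that mask across the midline, and exclude both sets. Calculate correlations for the pairs that remain valid throughout. Keep all sessions from a mouse in the same validation fold, and check that obscured area alone does not predict genotype.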